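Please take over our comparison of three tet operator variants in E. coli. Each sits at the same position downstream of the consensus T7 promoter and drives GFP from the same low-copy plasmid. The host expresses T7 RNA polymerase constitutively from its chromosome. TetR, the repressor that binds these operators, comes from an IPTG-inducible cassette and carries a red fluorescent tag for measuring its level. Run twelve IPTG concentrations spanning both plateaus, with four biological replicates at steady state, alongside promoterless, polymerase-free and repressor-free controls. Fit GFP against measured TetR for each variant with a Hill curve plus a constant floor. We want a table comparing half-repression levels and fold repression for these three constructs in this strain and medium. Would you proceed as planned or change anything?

The requested output is a descriptive comparison of three constructs in one strain and medium, so the test for any objection is whether it would make that table misleading.

The operators lie downstream of the T7 promoter and are therefore transcribed. Their sequences could alter initiation, RNA stability or translation, giving different GFP levels even without TetR. However, each curve has its own upper plateau, anchored by the repressor-free control, and a simple scaling of output cancels from both fold repression and the half-repression level. Any subtler sequence effect is a real property of the construct being compared.

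Repression could also level off well above zero, because T7 polymerase may sometimes initiate or transcribe through despite bound TetR. That would distort a fit forced to zero, but this model includes a floor and the titration spans both plateaus. The promoterless and polymerase-free controls will show how much of that floor is background or host transcription, and whether the remainder is measurable. The floor's mechanism need not be known to report it.

IPTG could mislead if it also induced the polymerase, as it does in common T7 expression strains. Here the polymerase is constitutive, so that objection falls away. Nonlinear induction of TetR is likewise handled by fitting against its measured level, while steady-state sampling removes most of the concern about fluorophore maturation and leftover GFP.

The remaining question is whether red fluorescence represents free, active repressor. It may not, since the tag could affect activity and operators sequester some protein. This would matter if the midpoints were presented as binding constants. All three constructs share the same fusion and low-copy backbone, though, and the total tagged TetR needed for half repression is a valid basis for the comparison requested.

None of these objections survives at the stated scope, and confidence in the design is high. The experiment should proceed as planned, with half-repression levels tabulated in TetR fluorescence units and fold repression taken from the background-corrected plateaus, each with its uncertainty across the four replicates.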